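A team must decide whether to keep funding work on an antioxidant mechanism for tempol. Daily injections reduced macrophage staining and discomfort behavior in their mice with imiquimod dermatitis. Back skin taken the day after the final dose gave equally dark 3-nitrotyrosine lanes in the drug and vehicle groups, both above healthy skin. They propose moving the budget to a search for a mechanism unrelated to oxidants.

A nitrotyrosine lane shows the nitrated protein present when the tissue was frozen. In this dermatitis, tempol lowers that signal within 30 minutes, but diseased levels return by 24 hours. Rapid protein turnover, with fresh nitration after the drug clears, is a possible but untested explanation.

**Question 1. Do these blots justify moving the budget?**

They do not. Equal lanes are expected a day after dosing, even if every injection suppressed nitration and the disease improved.

**Question 2. Which experiment should guide the decision?**

Repeat the course, euthanizing each mouse 30 minutes after its final tempol or vehicle injection and snap-freezing the skin. Match the time since cream application. Include healthy controls and both treatments at 24 hours, then compare whole-lane signal divided by GAPDH at each time.

**Question 3. What would an early decrease alone mean for the project?**

It would show transient suppression and support continuing the antioxidant work. It would not prove that suppression causes the benefit. Timing evidence is sparse, so estimating the duration requires intermediate collections.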